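When does a second result add almost nothing? In conventional optical coherence tomography, collagen in the eye wall can shift light into a polarization that goes undetected. Sound tissue then looks torn, and viewing another plane reproduces the false tear.

In airway cultures, ciliary beat rate and moving area can both look reassuring after a largely lethal chemical dose. Both are computed from the same image fluctuations, possibly caused by loose cells. In either field, a single fault fools both the test and its confirmation.

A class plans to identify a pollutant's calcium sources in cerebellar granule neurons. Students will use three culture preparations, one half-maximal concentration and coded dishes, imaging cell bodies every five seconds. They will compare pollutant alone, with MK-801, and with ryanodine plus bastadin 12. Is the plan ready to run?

Match the parts first.

| Case | Apparent confirmation | Shared dependence |
|---|---|---|
| Eye | Several planes | One polarization |
| Airway | Two motion measures | One video signal |
| Neurons | Two blocking treatments | One compartment |

The class risks assigning everything to stores. In these neurons, MK-801 can leave the somatic rise intact, and store blockade erase it, although considerable calcium enters through NMDA receptors, probably along neurites.

The plan needs three additions:

- Measure neurites and the whole cellular field alongside somata. Keep neurites separate, since bright bodies dominate averages, and confirm that every region detects NMDA.
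- Use several concentrations, because somata may reveal MK-801 sensitivity only at higher ones.
- Have sister wells assayed for ten-minute ⁴⁵Ca uptake, with and without 0.5 µM MK-801 and with matched controls, before anyone reports that NMDA receptors are uninvolved.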